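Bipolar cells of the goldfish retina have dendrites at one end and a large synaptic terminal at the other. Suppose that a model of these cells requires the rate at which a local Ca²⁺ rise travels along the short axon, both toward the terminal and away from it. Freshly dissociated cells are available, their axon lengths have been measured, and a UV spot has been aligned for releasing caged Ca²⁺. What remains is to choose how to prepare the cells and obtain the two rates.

The most consequential choice is how the reagents enter. Introduce them as acetoxymethyl (AM) esters, which cross the membrane, and make the measurement with no electrode attached.

Whole-cell dialysis offers defined concentrations, but it removes the cell's mobile buffers and connects one end to a reservoir of fresh cage. Since the cage binds Ca²⁺, that end probably absorbs signals moving toward it. Speeds may come out severalfold too low, and the model may inherit a preferred direction set by the electrode. Patching midway is an untested alternative that leaves the suspected sink in the path.

Dissolve NP-EGTA AM and Fluo-4 AM separately in DMSO at 4 mM. The starting recipe calls for 20 µM of each, freshly diluted in DMEM containing 250 µM sulfinpyrazone to help retain the dye, for 40 minutes at 37°C. These conditions suit young rodent cochlear explants. Isolated fish neurons are likely to need cooler, gentler loading in a suitable medium, so check their health. Wash three times with L-15 and image immediately at room temperature.

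After acquiring resting frames, illuminate one end of the axon with a UV spot about 5 µm across for about 5 ms. Extend the exposure only enough to detect a distant response, and repeat for the reverse direction. Use confocal optics if nearby cells contribute fluorescence. Express each pixel as (F − F₀)/F₀, with F₀ its resting mean, and map the values over position and time. The slope of distance against half-rise time estimates the speed.

Loading is uncalibrated and still adds some buffer, so pair responses of similar size from the same batch. Plateaus that widen with amplitude suggest saturated dye and call for less UV. A late peak away from the spot suggests store release, which a purely diffusive model would miss. The pipette's effect rests on limited hair cell evidence, and its size here can be checked by patching a few additional cells.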